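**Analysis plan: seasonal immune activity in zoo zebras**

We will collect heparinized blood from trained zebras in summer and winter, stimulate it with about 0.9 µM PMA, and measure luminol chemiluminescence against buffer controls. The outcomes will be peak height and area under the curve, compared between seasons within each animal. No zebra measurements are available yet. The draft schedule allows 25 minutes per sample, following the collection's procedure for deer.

The 25-minute allowance comes from deer, yet horse whole blood at this dose peaks only at around 50–60 minutes. The cause is unknown and zebras may differ, but stopping on a rising signal would understate both outcomes. We will therefore read the first few samples in each season every 5 minutes for 90–120 minutes, continuing until the light clearly falls. To keep the areas comparable, summer runs will all use the long schedule. Both outcomes will be calculated over one common window that includes the downturn of the slowest curve.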